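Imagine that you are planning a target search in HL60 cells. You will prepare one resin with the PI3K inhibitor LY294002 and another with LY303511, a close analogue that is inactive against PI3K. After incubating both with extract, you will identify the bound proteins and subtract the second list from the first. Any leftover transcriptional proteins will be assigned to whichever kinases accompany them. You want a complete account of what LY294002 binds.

The control resin is what should catch your eye. LY303511 is inactive against PI3K, but it binds the first bromodomain of BRD4, just as LY294002 does. In HL60 extracts, BRD2, BRD3 and BRD4 are the most abundant proteins on both resins. Your subtraction would erase them, and your annotation rule would write off any remaining BRD4 as a companion of CDK9.

So here is what you do. First, define background with beads that carry no ligand. Keep LY303511 as an interesting second bait.

Second, split a single extract into four equal portions. One goes on the blank beads. Three go on LY294002 beads, after receiving vehicle, saturating I-BET151 or MgATP. Keep the competitors in separate tubes, because you need to see which one removes which protein.

Third, wash everything alike and blot for BRD4, for BRD2 or BRD3, and for CDK9 as the suspected carrier.

Fourth, read the pattern. You have support for direct binding when the BET proteins exceed the blank, leave with I-BET151 while the kinase stays, and stay when MgATP removes the kinase. On this resin, I-BET151 blocks their capture and ATP does not.

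Fifth, to locate the site, run dose series of both competitors and then test BRD4 mutants. Y97A, in the first bromodomain, abolishes capture by either ligand. Y390A, in the second, does not.

Could you just add free LY294002 instead? That shows specificity, but partners leave with their targets. Could you argue that BRD2 and BRD3 lack BRD4's CDK9-recruiting tail? They do, but BRD3 associates with the super elongation complex, which contains CDK9, so seeing all three is not proof.

When the trio first appears on your list, write "putative direct binders, indirect capture not excluded," and set up those four tubes.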